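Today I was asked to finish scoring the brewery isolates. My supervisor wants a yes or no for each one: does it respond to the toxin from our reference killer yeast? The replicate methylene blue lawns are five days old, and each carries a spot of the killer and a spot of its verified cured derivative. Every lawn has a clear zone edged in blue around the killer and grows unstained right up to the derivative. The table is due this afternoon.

Ordinarily I would score clearing and staining at day five, and the weakness of that is in its negatives. Both readouts, like colony counts, register only inhibition or death. A lawn that looks untouched can go on to develop a raised white ring of living, elongated cells. Before calling such a lawn unresponsive, I would need more incubation, cell shape counts and a cured comparison.

Do I have any such lawn? I don't. Every isolate already has a zone with a blue edge, so there is no negative to get wrong. The cured spots leave the same lawns alone, which ties the effect to the killer trait. Some survivors might elongate later, but that could not turn a yes into a no.

I'll therefore score these normally. I'll measure each zone from spot edge to lawn edge, note the staining separately, and enter yes for every isolate. A footnote will say "growth inhibition and killing detected at day five; morphology not assessed." The table can go out today.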